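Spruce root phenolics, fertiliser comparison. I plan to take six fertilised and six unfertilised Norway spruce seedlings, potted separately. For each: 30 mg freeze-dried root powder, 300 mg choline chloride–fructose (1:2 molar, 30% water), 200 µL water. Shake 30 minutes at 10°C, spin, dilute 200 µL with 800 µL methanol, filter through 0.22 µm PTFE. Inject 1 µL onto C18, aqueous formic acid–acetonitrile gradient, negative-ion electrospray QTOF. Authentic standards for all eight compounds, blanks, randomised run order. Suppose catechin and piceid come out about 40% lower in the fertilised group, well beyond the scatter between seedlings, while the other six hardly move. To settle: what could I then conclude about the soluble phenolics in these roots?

Your solvent does more than extract, since choline chloride and fructose can suppress electrospray, and chloride can divert signal into adducts, particularly for glucosides such as piceid. However, both solvent components elute near the void on C18, ahead of these phenolics, and every sample receives the same load. Co-eluting root material could differ between treatments, but it would have to remove an extra 40% of the signal at two separate retention times while sparing six other compounds. That is unlikely with a diluted 1 µL injection.

The added water brings the solvent to nearly 60% water, which could revive oxidases and glucosidases that survived freeze-drying. Catechin can oxidise and piceid can lose its glucose, but thirty minutes at 10°C in concentrated solutes, followed by methanol, limits the opportunity. Fertilised roots would also need to suffer much greater losses to produce your result.

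Some phenolics may remain in the pellet or leave with material precipitated by methanol, while PTFE should bind little from roughly 80% methanol. These losses should be similar proportions in both groups and largely cancel in the ratio. Spiking a powder from each group would check losses and suppression together if you want absolute concentrations.

You could reasonably conclude that fertilisation lowered extractable catechin and piceid by about 40% per unit root dry mass, with little change in the other six compounds. That is a selective change in the soluble phenolic profile. It doesn't establish a 40% fall in total phenolics, or distinguish reduced synthesis from turnover or dilution by root growth.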